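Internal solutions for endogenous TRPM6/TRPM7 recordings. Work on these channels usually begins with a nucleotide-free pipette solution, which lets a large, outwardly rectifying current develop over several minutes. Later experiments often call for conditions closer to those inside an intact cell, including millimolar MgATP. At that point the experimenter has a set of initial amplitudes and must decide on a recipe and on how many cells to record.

Choose MgATP from the native dose-response curve, I = I0 / (1 + ([MgATP]/IC50)^h), where I0 is the nucleotide-free plateau. Begin with an IC50 of 3.2 mM and h of 1.8, which leave roughly 70% at 2 mM, half at 3 mM and 30% at 5 mM.

Borrowing the insensitivity reported for overexpressed heteromers can therefore overestimate amplitude threefold. Native TRPM6 protects only partly, the IC50 being about 1.5 mM without it. Matching free Mg2+ is necessary, but does not remove this inhibition.

Use 1–2 mM to supply kinases, with a positive control for signalling. Work near the IC50 to study relief from inhibition, or accept smaller currents at a cytosolic 2–7 mM.

The parameters describe mouse trophoblast stem cells and may differ elsewhere. Interleave pilot recordings with and without MgATP, measure at +80 mV around 400 seconds, and titrate if the prediction fails. Identify the current by its rectification and suppression by high internal Mg2+. Base cell numbers on the amplitude and variance obtained with the final recipe.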